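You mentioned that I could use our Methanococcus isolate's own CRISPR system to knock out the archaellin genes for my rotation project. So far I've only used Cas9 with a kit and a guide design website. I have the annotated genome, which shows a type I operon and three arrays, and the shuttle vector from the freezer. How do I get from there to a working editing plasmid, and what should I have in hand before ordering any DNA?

The cell supplies the Cas proteins, so your plasmid needs just a mini-array and a repair template. The array is a native leader or Methanococcus promoter followed by repeat, spacer, repeat and terminator. The template joins roughly 800 to 1,000 bp from each side of the deletion.

Before ordering, have the subtype, full repeat, orientation, usual spacer length and a candidate PAM. Run CRISPRCasTyper, confirm that cas3 and the Cascade genes are intact, and use the array associated with that operon. Software can misjudge the repeat's direction and ends, so compare it with a characterized relative's and line up your spacers by each end. Return any shared terminal block of bases to the repeat, or you risk ordering a truncated repeat and misreading the PAM. Then infer the PAM by aligning the flanks of spacer matches in viruses and plasmids, or borrow a close relative's. Also sequence the vector and confirm that it transforms your isolate, usually with PEG and puromycin selection, since this could consume your rotation.

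Pick two or three targets, typically 35 to 40 nt, with the PAM on the 5′ side, opposite to Cas9. They must be absent from the template. Keep the deletion in frame to spare downstream genes.

Test the guides without the template first. One giving around a hundredfold fewer colonies than a nontargeting control is ready for the arms. Screen edited colonies with primers outside the arms, restreak, and confirm loss with internal primers, because Methanococcus carries many chromosome copies. If no guide kills, revisit the PAM or use ordinary marker replacement.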